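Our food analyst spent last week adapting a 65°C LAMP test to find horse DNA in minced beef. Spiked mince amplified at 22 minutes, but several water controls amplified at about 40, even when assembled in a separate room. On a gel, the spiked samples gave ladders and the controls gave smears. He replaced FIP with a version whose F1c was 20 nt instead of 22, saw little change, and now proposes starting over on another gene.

Abandoning the site is premature. The smears suggest primer-derived products, and his replacement barely tested whether the inner primers could be improved. It stayed within the conventional range and left BIP untouched. Background often falls when both stems are cut to 12-17 nt. Such primers may interact less, while their stems can probably still close because the folding is intramolecular.

He should build a four-step series, taking bases off the 5′ ends of F1c and B1c together. The steps are roughly 17 nt at Tm 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C, counting only the stem. The last belongs there because some sets become clean only around that Tm. F2, B2 and the other primers stay fixed, and each full FIP and BIP needs careful dimer screening.

Every step gets replicate positives and blanks for 90 minutes. He should favor the cleanest worst blank, breaking ties by speed, and relocate only if nothing is clean. Sensitivity after trimming is uncertain, so acceptance requires horse DNA dilutions in beef extract and about 20 negatives.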